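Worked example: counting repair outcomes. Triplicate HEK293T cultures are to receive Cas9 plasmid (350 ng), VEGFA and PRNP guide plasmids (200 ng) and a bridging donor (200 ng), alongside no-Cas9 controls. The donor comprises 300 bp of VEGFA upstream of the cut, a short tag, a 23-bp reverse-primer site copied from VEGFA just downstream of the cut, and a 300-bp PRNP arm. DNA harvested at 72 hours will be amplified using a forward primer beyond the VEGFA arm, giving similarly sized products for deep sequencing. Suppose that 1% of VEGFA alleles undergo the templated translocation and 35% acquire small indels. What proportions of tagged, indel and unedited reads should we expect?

The 23-bp primer site gives the donor a second stretch of VEGFA homology, on the far side of the cut. In principle, a cell could copy the tag and rejoin VEGFA there, producing a tagged read without a translocation.

How readily would that happen? Homologies this short can support end joining, particularly when exposed at the ends of a linear donor. Here the match is less than a tenth the length of either arm and is buried in the donor, with 300 bp of PRNP beyond it. Copying would have to stop near that short match, or the excess would have to be trimmed off. This should be a minor route, unlikely to shift the overall proportions appreciably, although the tag alone cannot prove that an individual read came from a translocation.

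The copied site is also what makes the counting work. Translocated alleles lose their native downstream primer site but gain the donor's copy, so one primer pair amplifies all three classes. Similar product sizes limit amplification bias, and the forward primer lies outside the arm, so free donor is not amplified exponentially. Read fractions should therefore track allele fractions.

The unedited share is 100 − 1 − 35 = 64%. **Expect about 1% tagged, 35% indel and 64% unedited reads**, or roughly 1,000, 35,000 and 64,000 per 100,000. The no-Cas9 controls should be essentially all unedited.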